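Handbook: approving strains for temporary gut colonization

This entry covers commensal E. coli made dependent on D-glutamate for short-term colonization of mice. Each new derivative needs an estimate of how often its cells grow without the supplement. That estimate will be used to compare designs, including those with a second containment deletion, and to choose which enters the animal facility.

A quick LB count could overrate both the strain and its second deletion. Some E. coli requiring D-alanine and diaminopimelate form about ten times as many D-alanine-independent colonies on brain-heart infusion agar with sucrose and magnesium (LFL). For D-glutamate, such a gap must be tested rather than assumed.

1. Pour LB and LFL with and without D-glutamate, to expose any difference. For LFL, combine equal volumes of 75.2 g/L infusion with 20 g/L agar and 200 g/L sucrose with 10 mM MgSO4, autoclaved separately.
2. Wash independent stationary cultures before plating, to remove leftover supplement.
3. Count at 37°C until totals stabilize, since escapees may grow slowly.
4. Restreak several colonies on matching selective and supplemented agar. Only selective regrowth distinguishes escape from residual growth.
5. Divide confirmed counts by the same medium's supplemented counts, correcting for dilution. For no colonies, give three over the viable cells plated as the 95% bound.
6. File both frequencies and claim containment from the higher.
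7. Follow persistence in mice, because neither agar is a gut, and approve the design that clears reliably.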